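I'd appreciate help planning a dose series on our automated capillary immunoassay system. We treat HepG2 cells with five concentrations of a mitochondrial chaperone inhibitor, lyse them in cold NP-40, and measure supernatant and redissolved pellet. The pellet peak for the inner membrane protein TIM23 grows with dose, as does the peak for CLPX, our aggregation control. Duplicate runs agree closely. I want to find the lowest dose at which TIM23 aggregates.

Material that sediments from cold NP-40 can include incompletely extracted membranes and loose assemblies as well as resistant aggregates. Your instrument counts them all in one peak, so even a smooth dose response could reflect declining extractability.

At every dose, including vehicle, adjust the lysate to 2 mg/mL, keep an input sample, and divide the rest between two tubes. Sonicate one while it is still in NP-40 and has not been spun. Begin with eight bursts of 5 seconds on ice. Centrifuge the pair at 20,000 × g for 15 minutes at 4°C, then compute pellet/(pellet + supernatant) from dilution-corrected peak areas.

There is too little evidence to predict how TIM23 will behave. At the top dose, add bursts until its share stops falling, checking that CLPX remains pelleted and that SOD2 and VDAC are extracted. Use that setting throughout.

Your answer is the lowest dose with a reproducible excess over vehicle after sonication. An excess found only in unsonicated tubes should be plotted separately as detergent-insoluble, sonication-sensitive material.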